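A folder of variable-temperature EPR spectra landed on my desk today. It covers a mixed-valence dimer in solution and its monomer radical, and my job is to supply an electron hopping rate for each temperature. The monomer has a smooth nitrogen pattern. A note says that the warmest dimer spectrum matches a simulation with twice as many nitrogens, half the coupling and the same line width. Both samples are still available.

Why should the width stay the same? If it contains unresolved proton couplings, fast hopping should narrow that part by √2. Finite exchange could be putting the lost width back. I therefore cannot conclude that protons are unimportant or that exchange is fast, and a nitrogen-only rate fit may still fail.

First I will check the near-infrared bands, since a coherently delocalized dimer would need another model. Then I will freeze both samples for proton ENDOR, making sure the monomer includes the linker. If their spectra agree, I can use the monomer's couplings, testing any DFT estimates against simulated ENDOR.

The largest isotropic couplings go into the exchange calculation with nitrogen, each active only while its site holds the spin. The old width is then unusable because it already includes them. I will refit it on the monomer at each temperature with exchange effectively off, fix it, and vary only the dimer's rate.

This has been tested on very little, so a parallel fit omitting protons will show how much it matters here.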